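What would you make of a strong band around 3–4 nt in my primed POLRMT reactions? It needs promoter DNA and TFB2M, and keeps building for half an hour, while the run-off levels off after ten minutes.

That's almost certainly abortive product, your primer extended by a nucleotide or two and released. Some is normal for POLRMT, and needing promoter and TFB2M fits genuine initiation. Check your primer, though. At the human light-strand promoter, pAA can slip or add G prematurely, making dead-end pAAG. If you're using pAA there, switch to pAAA (+1 to +3), which extends efficiently.

The band's continued growth shows that enzyme is still active. Run-off probably plateaus because productive complexes recycle poorly while others keep aborting, or because a limiting NTP runs low. At ten minutes, split a reaction and add buffer, fresh NTPs or fresh template, and see which restarts run-off. If none does, try fresh proteins.

If you have enough run-off, simply measure within the linear phase, around five minutes. For more, raise the NTPs needed just after the primer to 200 to 500 µM and titrate the primer. With body labeling, correct for labeled residues per product before comparing bands.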